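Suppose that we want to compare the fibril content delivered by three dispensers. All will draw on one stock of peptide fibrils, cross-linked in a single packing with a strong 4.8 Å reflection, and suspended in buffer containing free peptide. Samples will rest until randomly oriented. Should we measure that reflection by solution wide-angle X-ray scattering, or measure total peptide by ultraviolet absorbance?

Estimating an amount from one structural feature is risky when some forms lack it. Antithrombin binding, for example, misses much of a cell's 3-O-sulfated sugar because it recognises only certain motifs. Likewise, differently packed β-sheets can lose the 4.8 Å reflection and show a peak near 6 Å.

That error needs a second packing, however, and these samples share one, fixed by cross-links. A weaker peak therefore means less fibril.

Choose scattering, since absorbance would also count free peptide. Use one capillary, correct for transmission, subtract the background, and integrate the 4.8 Å peak. Read each dispenser's relative fibril content from a dilution series of the stock.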